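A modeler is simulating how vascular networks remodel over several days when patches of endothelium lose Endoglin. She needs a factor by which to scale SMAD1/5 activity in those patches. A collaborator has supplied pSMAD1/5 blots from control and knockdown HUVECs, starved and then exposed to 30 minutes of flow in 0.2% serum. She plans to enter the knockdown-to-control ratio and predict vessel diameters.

Each band arises from shear acting together with serum-borne BMP9/10 for a set time. The ratio is thus a function of ligand L, duration t and shear s:

R(L, t, s) = normalized knockdown signal ÷ normalized control signal.

L equals the serum fraction times roughly 0.5–15 ng/mL BMP9. That yields 1–30 pg/mL at 0.2% and 100–3,000 pg/mL at 20%, on opposite sides of ALK1's half-maximal level, about 50 pg/mL. When ligand is scarce, losing Endoglin's capture function pushes the acute R below one. When it is plentiful, R is near one at 30 minutes and exceeds one at 24 hours. Since the simulated vessels carry blood for days, the supplied ratio would probably shift signaling in the wrong direction.

She should request unstarved cells kept in 20% serum, sheared at 1 and 30 dyn/cm² and lysed at both times, with static controls in identical medium. The 24-hour ratios belong in the remodeling model, while the early ones describe only flow onset. Support for the reversal is limited to cultures, so she should confirm that ALK1-Fc removes the excess and test how strongly her predicted diameters depend on R.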